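Within days of deleting a gene that mouse sperm precursors need, its protein can be gone. The deficient cells then die, and testes collected later are dominated by cells that escaped deletion, making the knockout look inefficient and mild. An effect can thus be strong early and scarcely visible at a late collection.

Consider a worked case.

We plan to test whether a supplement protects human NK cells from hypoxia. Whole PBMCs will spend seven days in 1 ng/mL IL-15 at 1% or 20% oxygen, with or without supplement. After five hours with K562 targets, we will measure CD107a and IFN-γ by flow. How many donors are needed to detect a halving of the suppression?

The calculation assumes that a difference survives until a single late measurement. Wherever populations keep changing, early differences can be erased. Day 7 corresponds to the late testis collection, although here the drift seems to lie in the control, so counting surviving treated cells would not expose it. Normoxic NK cells divide and lose cytokine output, while hypoxic cells barely divide. The experiment would find no suppression to halve, however many donors were recruited.

In these cultures, both responses are suppressed on day 3. By day 7, degranulation has equalised and IFN-γ is higher in hypoxia, probably because of that division, although killing remains impaired. Move the challenge to day 3, keep the PBMCs whole, and maintain each culture's oxygen level throughout. Pilot a few donors, subtract unstimulated percentages, and divide the hypoxic response by the normoxic one. Calculate donor numbers from the size and spread of those day 3 ratios, with and without supplement.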